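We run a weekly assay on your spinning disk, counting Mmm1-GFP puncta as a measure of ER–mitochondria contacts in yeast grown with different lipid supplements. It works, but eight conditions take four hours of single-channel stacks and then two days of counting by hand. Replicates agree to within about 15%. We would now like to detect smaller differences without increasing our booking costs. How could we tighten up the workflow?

Automate the counting first, then put the time saved into more independent cultures.

- Use Cellpose or YeaZ to outline cells and TrackMate to detect spots in 3D. Validate against your hand counts, then lock the settings.
- Add one brightfield image per field for segmentation.
- Shorten acquisition with dense monolayers in a concanavalin A coated eight-well chamber, saved positions and roughly 0.3 µm steps. Aim for 100 to 200 cells per culture.
- Match harvest density and lipid carrier, randomize imaging order and include a vehicle control each session.
- Tagged Mmm1 forms some puncta away from mitochondria, which could skew small differences. Switch to Mdm12-GFP or Mdm34-GFP, checked against a mitochondrial marker, or add that channel and count only puncta touching mitochondria.

With 15% variation between cultures, detecting a 20% difference takes about ten cultures per condition, so prioritize your key supplements. Start by reanalyzing old stacks, which shows how much scatter comes from counting and needs no booking.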